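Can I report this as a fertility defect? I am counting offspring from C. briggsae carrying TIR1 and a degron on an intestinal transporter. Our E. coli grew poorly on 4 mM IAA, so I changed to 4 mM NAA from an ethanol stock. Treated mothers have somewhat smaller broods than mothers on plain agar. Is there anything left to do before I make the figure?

Reporting it now could blame the transporter for a food shortage. At that dose, ethanol-dissolved NAA, like IAA, tends to give thinner lawns than its water-dissolved potassium salt, K-NAA. Sharing an active ion doesn't make two preparations interchangeable. Support for this is limited, so seed plain, ethanol-only and auxin plates equally and inspect them before adding mothers. Next, count pilot broods on both K-NAA and IAA, including untagged animals and matched solvent controls. Either compound may reveal a defect that the other misses, which matters especially for a modest effect like yours.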